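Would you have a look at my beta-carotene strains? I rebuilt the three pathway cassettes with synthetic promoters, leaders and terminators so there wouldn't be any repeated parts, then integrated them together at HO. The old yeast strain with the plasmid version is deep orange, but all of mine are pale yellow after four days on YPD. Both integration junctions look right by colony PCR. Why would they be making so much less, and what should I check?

Most likely you've lost expression by dropping to one copy, especially if the plasmid was 2-micron, and the synthetic parts may be weaker too. Good junctions also don't exclude an internal deletion or mutation.

Sequence the whole insert, checking the leaders for upstream ATGs and hairpins, and compare all three transcripts with the old strain by RT-qPCR. Low mRNA points to dosage, promoters or terminators, while normal mRNA points to leaders. In that case, if they were designed to avoid folding, look for accumulated UCC and ACCAC motifs, which may repress translation.

The most useful test is to add each original cassette separately on a plasmid and see which restores orange. I'd try crtI first, since weak desaturation leaves colourless phytoene and yellow intermediates. Give the limiting gene a strong native promoter and leader, such as TDH3's, or a second copy. If none rescues alone, boost all three using different native promoters.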